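A rule fitted to one class of things contains that class's typical values, so it makes other classes seem more similar than they are.

In brain imaging, for example, a new calcium indicator may respond more strongly to single nerve impulses yet give smaller peaks during visual stimulation, probably in part because its signal fades before building up. Expectations from its predecessor run too high.

In cell biochemistry, joining a redox sensor to an enzyme can move the potential at which it switches, possibly by straining it. Calculations that retain the free sensor's value report cells as too oxidizing. Both problems call for calibration on the thing actually being used.

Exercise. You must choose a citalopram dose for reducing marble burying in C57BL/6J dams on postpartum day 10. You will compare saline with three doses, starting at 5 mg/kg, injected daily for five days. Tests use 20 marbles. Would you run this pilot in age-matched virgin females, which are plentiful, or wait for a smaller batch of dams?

Solution. Virgins take the place of the earlier indicator and the free sensor. A pilot in them would export their baseline and their drug sensitivity to mothers. The examples cannot tell us the direction of either error, but both are known here, albeit from one laboratory. Virgins overstate burying, since dams with pups bury about one marble in home or novel cages. They also understate sensitivity, so you could discard an effective dose.

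Wait for the dams, and take a step that neither example requires: lift the baseline by removing the litter. House the pups warmly in a separate room, acclimate the dam for 30 minutes, and test for 20. Keep 5 mg/kg/day in the series, with the last intraperitoneal injection 30 minutes before testing. It can bring separated dams down to roughly their pups-present score even though virgins show no response.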